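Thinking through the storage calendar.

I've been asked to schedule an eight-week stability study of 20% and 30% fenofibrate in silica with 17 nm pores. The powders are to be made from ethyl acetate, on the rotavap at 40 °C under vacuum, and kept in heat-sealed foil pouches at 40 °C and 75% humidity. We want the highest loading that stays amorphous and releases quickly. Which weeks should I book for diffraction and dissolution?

Moisture getting in is what everyone will ask about, but sealed foil deals with that.

What bothers me is that the calendar assumes a good starting state, from a step that concentrates a solution at low temperature. A solute has only until saturation to enter its carrier without competition from crystal growth. Cooling shortens that interval, which probably explains why crystals can be there from the outset.

So my 30% powder may well begin partly crystalline and slow. No spacing of time points would repair that. We'd spend two months, choose 20%, and need half as much powder again per dose.

I'll change the preparation before giving up any loading. Fenofibrate does markedly better with the solvent boiled off at atmospheric pressure, so both batches get 77 °C, vented, at about 50 rpm. When no liquid is visible, I'll pump below 10 mbar for 30 minutes and check residual solvent. Prepared like this, both loadings should last the eight weeks. I'll book diffraction, calorimetry and non-sink dissolution for weeks zero, two, four and eight, counting from the day I make the boiled batches.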